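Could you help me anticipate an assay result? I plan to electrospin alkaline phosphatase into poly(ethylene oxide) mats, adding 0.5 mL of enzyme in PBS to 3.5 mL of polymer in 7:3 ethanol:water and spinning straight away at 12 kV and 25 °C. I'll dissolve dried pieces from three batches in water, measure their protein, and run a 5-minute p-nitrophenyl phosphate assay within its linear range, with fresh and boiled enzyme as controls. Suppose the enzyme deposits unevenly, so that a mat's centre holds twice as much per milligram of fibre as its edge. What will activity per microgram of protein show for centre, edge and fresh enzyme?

Electrospinning traps enzyme in polymer fibres as the solvent evaporates, and dissolving the poly(ethylene oxide) releases it again. The nitrophenol formed in a linear assay measures how much active enzyme is present, while the protein assay counts active and inactive molecules alike. Their ratio therefore reflects the condition of the enzyme, independently of how much landed on a given piece.

A milligram of centre fibre will give twice the activity of a milligram of edge fibre, but it also holds twice the protein. For example, 20 units from 2 µg and 10 units from 1 µg both come to 10 units per microgram.

The ethanol deserves a thought, since your mixture contains about 61%, which could inactivate some enzyme while it waits in the syringe. To separate centre from edge, though, it would have to damage the enzyme destined for one region more than that destined for the other. Both regions collect fibre from the same solution over the same run, so they share any loss. Ethanol can affect the comparison with fresh enzyme, but that comparison measures survival through the whole process, including mixing, spinning and drying. It would only mislead if you assigned a loss specifically to the voltage.

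Expect centre and edge to have the same activity per microgram of protein, within the scatter of your three batches, even though they differ twofold per milligram of fibre. Both will match fresh enzyme if it survives fully, and otherwise both will fall below it by the same proportion. Some loss is plausible, but its size cannot be predicted from the deposition pattern. Dividing the mat value by the fresh value will give you the fraction of activity retained, and the boiled control should sit near the blank.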